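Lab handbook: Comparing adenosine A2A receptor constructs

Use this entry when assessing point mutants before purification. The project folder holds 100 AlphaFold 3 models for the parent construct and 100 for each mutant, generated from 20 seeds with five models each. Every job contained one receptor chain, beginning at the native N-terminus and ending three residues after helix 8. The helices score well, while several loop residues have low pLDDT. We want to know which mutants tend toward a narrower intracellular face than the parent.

These inputs end three residues after helix 8, which leaves no tail long enough to reach the G protein cavity. When an input carries a long disordered C-terminus, AlphaFold 3 can lodge it there and bias the helices, and the remedy is to shorten the sequence and predict again. That cause is absent here. Analyze the existing models as they are, leaving uncertain loop residues out of the measurements as usual.

1. Confirm that the transmembrane helices and helix 8 are folded. Distances are useful only when their endpoints are reliably placed.

2. Check that all constructs share the same first and last residues, and note anything occupying the ligand pocket. The substitution should be the only difference between inputs.

3. Use all 100 models for each construct. Taking only the top-ranked one would conceal how much the predictions vary.

4. Measure the Cα separations of generic positions 3.50 and 6.36, and of 5.58 and 8.47. Together they describe the intracellular face better than either does alone.

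5. Measure two Cα separations across the adenosine pocket, keeping the same residues throughout. A mutation may affect one side of the receptor more than the other.

6. Make a two-dimensional histogram of each pair and add experimental active and inactive A2A structures. These references show what wide and narrow mean for this receptor.

7. Compare each mutant with the parent, and shortlist those that shift toward the inactive reference across many seeds. A shift confined to one seed may be sampling noise.

8. Test the shortlist with a conformational sensor or G protein recruitment assay. Model frequencies are not equilibrium populations, and the predictor may favor familiar structures regardless of a point mutation. An unchanged histogram therefore does not show that a mutation has no effect.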